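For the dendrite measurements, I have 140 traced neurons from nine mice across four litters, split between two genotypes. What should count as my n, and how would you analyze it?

Your n is nine mice, split between the two genotypes, because neurons from one animal aren't independent.

I would fit a mixed model with genotype as a fixed effect and mouse as a random intercept, using Kenward-Roger degrees of freedom. Add litter as a blocking factor if litters contain both genotypes. Log-transform skewed lengths, and use a negative binomial mixed model for branch counts. For Sholl profiles, also nest neuron within mouse.

A simpler, equally defensible option when cell numbers per mouse are similar is Welch's t-test on the mouse means.

Plot individual neurons faintly behind those means, and report the difference with its 95% confidence interval, plus the numbers of cells, mice and litters. If the interval is wide, more mice will help more than further tracing.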